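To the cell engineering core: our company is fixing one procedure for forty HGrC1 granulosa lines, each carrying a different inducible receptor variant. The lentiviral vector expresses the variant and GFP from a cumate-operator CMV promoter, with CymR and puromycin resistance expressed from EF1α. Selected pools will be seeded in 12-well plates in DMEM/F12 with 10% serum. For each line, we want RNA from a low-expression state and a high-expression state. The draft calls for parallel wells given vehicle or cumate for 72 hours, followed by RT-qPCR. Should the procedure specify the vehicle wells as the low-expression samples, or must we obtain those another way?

Your vehicle wells would fail as low samples if they already expressed nearly as much receptor as the induced wells. The likeliest route is too little CymR to occupy the operators. Here, though, repressor and puromycin resistance both come from EF1α on the same vector as the variant, so selection favours cells making repressor, and extra vector copies bring extra CymR. Some basal transcription is likely, but you asked for low expression, which does not require zero.

A small difference could also arise from unintended induction or from failure to induce. DMEM/F12 with serum is not an expected source of cumate, and the tetracycline contamination that troubles Tet systems does not apply to CymR. CMV silencing in part of a pool would reduce its induced average, but would leave the vehicle wells as the lower state. Seventy-two hours is ample for transcript to accumulate.

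The measurement itself could narrow the gap, since endogenous receptor RNA or integrated vector DNA would contribute to both samples. Ordinary transgene RT-qPCR on DNase-treated RNA handles that. A highly active variant might signal even at basal expression, but that would be a property of the variant at low dose, and would only mislead if the sample were treated as receptor-free.

Getting low samples by sorting dim GFP cells would introduce stronger rival explanations than it removes. Dim and bright cells can differ in copy number, integration site and cell state, and sorting adds handling stress. Parallel wells share the same pool, solvent and culture time, which is what you need across forty lines.

Specify the vehicle wells as the low-expression samples and the cumate wells as the high-expression samples, both harvested at 72 hours as drafted. I am confident this suits your purpose, although the fold induction will vary among lines.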